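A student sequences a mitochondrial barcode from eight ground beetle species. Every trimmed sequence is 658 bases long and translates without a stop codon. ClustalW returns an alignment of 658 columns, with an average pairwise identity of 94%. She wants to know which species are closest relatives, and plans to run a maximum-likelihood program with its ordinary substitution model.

**1. When does gap handling need special care?**

It matters when an aligner has placed gaps. Even at 94% identity, ClustalW can merge unrelated bases into columns, erasing an indel model's advantage for topology, although its advantage for relative branch lengths may survive.

**2. Does that apply to these beetles?**

It does not. Sequences of 658 bases fill 658 columns, so there are no gaps, and nothing in this intact coding region suggests hidden indels.

**3. What should she run?**

She should run the ordinary substitution model as planned, and bootstrap the columns to assess support.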